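A structural biologist would naturally expect a filament-forming enzyme with normal gels and activity to show filaments under the electron microscope. Yet I read that an interface variant can appear mostly as dimers. Dimers are active too, and weakened contacts possibly break during dilution or freezing.

Silicone fibers spun inside a temporary shell containing zinc oxide also look fine, then merge into a nearly airtight film after curing and washing, possibly because curing was hindered. Each material passes inspection before meeting its hardest test.

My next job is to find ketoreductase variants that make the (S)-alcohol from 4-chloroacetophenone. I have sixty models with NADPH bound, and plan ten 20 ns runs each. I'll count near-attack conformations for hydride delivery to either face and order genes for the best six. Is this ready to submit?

I too would be inspecting early. The approach pose is my gel band or fresh fiber, and hydride transfer is the test still to come. The carbonyl carries an aryl ring, whose crowding and conjugation may change on reaction. With a diaryl epoxide, counting does no better than chance, probably for that reason, and errs both ways. I might discard my best variants.

For a reductase this is only a suspicion, so I'll first test counting on known variants of both preferences, rejecting nothing meanwhile. If it fails, I'll compare the two hydride-transfer transition states in DFT clusters of roughly 300–350 atoms, require the known reversals, and order genes by energy gap.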